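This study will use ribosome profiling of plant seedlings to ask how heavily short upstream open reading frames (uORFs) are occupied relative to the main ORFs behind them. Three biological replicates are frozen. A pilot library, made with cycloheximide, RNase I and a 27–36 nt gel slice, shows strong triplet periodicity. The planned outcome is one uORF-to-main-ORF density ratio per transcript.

**Libraries.** We will widen the slice to 20–38 nt. The pilot window excludes footprints of about 21–25 nt, attributed to ribosomes with vacant A-sites, which persist despite cycloheximide. They can be enriched near start codons, so losing them probably understates short uORFs, though perhaps only slightly. Periodicity cannot reveal this loss. We will titrate digestion to retain disomes and analyze their 50–75 nt fragments separately.

**Size classes.** We will plot both read ends around stop codons by length, expecting shared 5′ ends and 3′ ends 8–12 nt apart. After confirming that short reads are periodic, we will normalize each class separately and compare starts, early codons, stops and leaders.

**Outcome.** We will report per-codon densities for short, long and combined reads, using combined reads for the primary ratio. Dividing that ratio by the long-only ratio will measure the bias.

**Uncertainty.** The uORF bias has not been tested directly, stop and leader enrichment rest on one lab's evidence, and results elsewhere are mixed. Any correction will therefore come from our own libraries.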